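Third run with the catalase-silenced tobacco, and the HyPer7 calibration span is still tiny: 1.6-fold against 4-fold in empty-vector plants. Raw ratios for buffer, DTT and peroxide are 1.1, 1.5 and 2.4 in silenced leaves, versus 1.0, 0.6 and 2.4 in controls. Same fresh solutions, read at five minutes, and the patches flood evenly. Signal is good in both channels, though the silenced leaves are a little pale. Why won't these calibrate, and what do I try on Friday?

The DTT step is what's failing. It raises the silenced ratio from 1.1 to 1.5, so you have no reduced endpoint. DTT can oxidise HyPer7 in leaves with altered redox balance, probably because reductive stress provokes peroxide production. Even fresh DTT can also autoxidise, generating peroxide that silenced leaves cannot clear. Alternatively, illuminated, flooded leaves may accumulate photorespiratory peroxide, or the pale tissue may reduce the sensor poorly.

On Friday, dark-adapt plants for 30 to 60 minutes and use the greenest silenced tissue. Compare buffer, your usual DTT, DTT plus catalase (about 500 U/ml), and catalase alone, in both groups. Use degassed buffer, add DTT at the last moment, and read at 2, 5, 15 and 30 minutes with minimal illumination. Keep catalase out of the peroxide patches.

If added catalase brings the DTT ratio towards 0.6, suspect peroxide from the solution. If darkness alone fixes it, suspect photorespiration. A slow decline below buffer means five minutes was too short. Image a silenced leaf without sensor too, since pale tissue can have a different background.

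For an independent minimum, co-express ascorbate peroxidase targeted to the sensor's compartment, infiltrating separate patches a few days ahead. Check that it lowers the ratio against a no-enzyme control in both groups. Keep DTT off these patches, as the combination can raise the ratio.

If nothing gives a valid minimum, your matching maxima support using control endpoints for both groups: 100 × (R − 0.6)/(2.4 − 0.6), labelled as a control-referenced index. That rescues your three runs, as does normalising to each sample's peroxide maximum. Don't use 1.5 as the minimum. Growing the next batch in lower light should reduce the bleaching.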